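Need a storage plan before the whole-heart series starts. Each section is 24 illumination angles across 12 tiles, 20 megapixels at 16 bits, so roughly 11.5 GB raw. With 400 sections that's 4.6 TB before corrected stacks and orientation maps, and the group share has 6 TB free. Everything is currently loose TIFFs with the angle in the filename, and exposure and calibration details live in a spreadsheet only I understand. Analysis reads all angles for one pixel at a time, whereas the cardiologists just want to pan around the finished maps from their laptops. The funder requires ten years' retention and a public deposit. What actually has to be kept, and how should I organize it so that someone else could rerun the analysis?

Keep the raw images, calibration frames, metadata, code and final maps. Regenerate corrected stacks as needed, since they won't fit.

Convert each section to losslessly compressed OME-Zarr, chunked as 24 angles by 256 by 256 pixels, verifying pixel equality before deleting TIFFs. Give the cardiologists pyramidal maps in a browser viewer.

Use one folder per section, with read-only raw data separate from results. Replace the spreadsheet with JSON files recording angles, angle convention, exposure, pixel size, tile positions and calibration files. Version the code, parameters and environment, then have a colleague rerun one section from your README.

The share is only working space, so arrange ten-year institutional archiving with a second copy elsewhere. Contact the BioImage Archive now about depositing roughly 5 TB.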